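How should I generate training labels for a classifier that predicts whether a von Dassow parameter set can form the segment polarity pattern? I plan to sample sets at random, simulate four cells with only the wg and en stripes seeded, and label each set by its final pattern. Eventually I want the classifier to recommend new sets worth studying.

Your plan would label most capable sets as negatives, teaching the classifier to reject them too. The trouble is starting ci, ptc and their proteins at zero.

Before each simulation, use that set's parameters to solve ci, CI, CN, ptc and PTC to steady state, with EN and HH clamped at zero. Copy the answer into every cell outside the en stripe, and leave those species at zero inside it. In this model you get around six times as many positives. Generate your labels from those runs, then train.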